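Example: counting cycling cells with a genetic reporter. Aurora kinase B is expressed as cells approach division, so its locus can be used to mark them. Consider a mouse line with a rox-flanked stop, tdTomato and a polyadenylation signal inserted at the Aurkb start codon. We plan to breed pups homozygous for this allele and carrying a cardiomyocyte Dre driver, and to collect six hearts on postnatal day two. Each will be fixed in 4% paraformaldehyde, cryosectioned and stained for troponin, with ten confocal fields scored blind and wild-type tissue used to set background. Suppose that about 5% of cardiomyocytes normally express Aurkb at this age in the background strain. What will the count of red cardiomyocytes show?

My first thought is that the count should be near 5%, but I need to ask what this kind of reporter relies on. Breeding a reporter to homozygosity works well at a dispensable locus such as Rosa26, or when the design preserves the host protein. Does either condition hold here?

The cassette sits at the Aurkb start codon. Before recombination, the stop blocks expression. After Dre removes it, the transcript encodes tdTomato and ends at the added polyadenylation signal. Neither state should make Aurora B, so a homozygote is effectively null in every cell, whatever the driver does. Aurora B is essential for chromosome segregation and cytokinesis. Maternal supplies and Aurora C can support the earliest divisions, but they cannot carry an embryo through development. Rescue would require substantial functional expression past a cassette designed to prevent it, which I would not expect.

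I also wonder whether red means currently cycling. Aurora B is degraded as cells leave mitosis, whereas tdTomato can persist for days. With cardiomyocytes having divided extensively just before birth, that could push a reporter count well above the instantaneous 5%.

I therefore expect no count at all, because homozygous embryos should die early in gestation and there will be no such pups on day two. Heterozygous intercrosses should yield live heterozygous and wild-type pups at about two to one. I would use heterozygotes carrying Dre, check their proliferation against littermates, and co-stain for Aurora B to separate current from recent expression. If homozygotes are essential, the allele needs redesigning to preserve the kinase, for example with a validated 2A-linked reporter.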